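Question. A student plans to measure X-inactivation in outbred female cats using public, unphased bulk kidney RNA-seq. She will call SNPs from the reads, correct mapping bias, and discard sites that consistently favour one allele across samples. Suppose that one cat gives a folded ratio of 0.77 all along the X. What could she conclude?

Model answer. Preferential mapping of reference alleles is the obvious worry, but her correction and filter address it. What remains is that she infers a biological property from a number with other inputs. Samples high in another input get inflated scores, however uniformly they are processed. On a coarse electrode grid, intricate brain waves look faster than they do at fine resolution, probably because averaging turns complexity into apparent speed.

Her hidden input could be genome-wide allelic imbalance, which would make an unskewed cat look skewed. It occurs, for unknown reasons, in some public dog and livestock samples, so it is worth suspecting in cats.

Consistency along the X thus cannot establish skew. She should put the two autosomes nearest the X in size through the identical pipeline, confirming that cats normally give 0.50–0.60. If either folded estimate is 0.60 or more, she should reject the sample. Only otherwise should she read 0.77 as a cell fraction.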